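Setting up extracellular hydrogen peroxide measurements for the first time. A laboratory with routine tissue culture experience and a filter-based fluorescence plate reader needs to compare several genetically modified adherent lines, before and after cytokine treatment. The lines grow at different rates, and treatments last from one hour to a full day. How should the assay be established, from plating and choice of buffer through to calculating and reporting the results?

I would use Amplex Red with horseradish peroxidase (HRP), read kinetically and normalized to cell number.

1. Seed black, clear-bottom 96-well plates at roughly 10,000 to 20,000 cells per well, adjusting each line to reach 80 to 90% confluence at reading. Fill edge wells with buffer.
2. Add cytokines in culture medium, staggering starts so all treatments finish together, with matched vehicle controls.
3. Wash gently with warm HBSS containing calcium, magnesium, glucose and 20 mM HEPES. Omit serum, phenol red and pyruvate, which interfere.
4. Add 100 µL of this buffer containing fresh 50 µM Amplex Red and 0.1 U/mL HRP, protected from light.
5. Include cell-free blanks, fresh peroxide standards (0.05 to 5 µM), catalase wells (500 U/mL) and no-HRP wells. Glucose oxidase makes a convenient positive control.
6. Read at 37°C every five minutes for an hour, using approximately 540 nm excitation, 590 nm emission and fixed gain. Frequent illumination raises background.
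7. Count Hoechst-stained nuclei in the same wells, or wash and measure protein.
8. Subtract the catalase slope from each linear slope, then convert using the standards.

Report pmol/min per 10,000 cells, showing untreated and treated rates from at least three independent experiments in triplicate, since fold changes hide baseline differences. Pilot one plate first to confirm that signal scales with cell number.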